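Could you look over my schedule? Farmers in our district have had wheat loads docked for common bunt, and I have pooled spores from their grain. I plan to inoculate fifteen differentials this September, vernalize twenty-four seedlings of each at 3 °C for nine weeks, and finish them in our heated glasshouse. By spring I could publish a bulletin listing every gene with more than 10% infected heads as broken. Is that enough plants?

More plants would help precision, but the bigger issue is where they grow. After lengthy artificial chilling and glasshouse culture, some lines exceed 10% against spores they withstand on farms. Your bulletin could condemn several useful genes, even with normal-looking checks.

Move the deciding test outdoors:

1. Apply about 0.75 g of spores per 100 g of seed, adding resistant and susceptible checks.
2. Drill this autumn when the soil is 5–10 °C, in two or more randomized blocks with around 140 plants per plot. Repeat next autumn.
3. Divide heads with any bunted spikelet by all heads and multiply by 100. Question passes if the susceptible check is under 50%.
4. List a gene as broken only when it repeatedly exceeds 10% in these plots. Resolve disagreements with further field sowings.

Run the glasshouse set with the same batch if you want an early view of strong resistance, but describe its failures as unconfirmed. The discrepancy is not well mapped, and that pairing will reveal which of your lines it affects. Limit the bulletin to this inoculum, noting that pooling can conceal rare races.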